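Twenty marbles lie on the sawdust, and a mouse tested alone may bury ten. A nursing mother with her litter buries perhaps one. Anyone who designs an anxiety drug test around the first figure will expect plenty of room for a decrease, and find almost none.

Polymer storage offers a second example. The rule for simple hydrolysis predicts that acidifying from pH 7.4 to 5 will slow breakdown 250-fold. Some amine-containing acrylates slow far less, probably because crowded amino groups create their own environment. Each forecast fails by making the new case resemble the one behind the rule.

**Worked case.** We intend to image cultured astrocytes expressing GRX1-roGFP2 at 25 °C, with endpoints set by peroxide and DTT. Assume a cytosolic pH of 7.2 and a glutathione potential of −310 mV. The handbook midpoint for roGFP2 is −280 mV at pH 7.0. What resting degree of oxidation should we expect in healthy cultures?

The handbook describes the protein alone, whereas ours has a partner attached. It thus corresponds to the solitary mouse or the simple ester, although no mechanism is shared. Its value predicts about 20% oxidation. If the fusion is easier to oxidize, healthy cultures will exceed that forecast and may be rejected as stressed.

It is tempting to exclude this because glutaredoxin is a catalyst, but fusion also changes the protein being oxidized. The few available measurements put GRX1-roGFP2 near −290 mV, against −278 mV for free roGFP2. Subtracting 12 mV for pH gives a working midpoint of −302 mV. Solving −310 = −302 + 12.85 ln[OxD/(1 − OxD)] gives an oxidized fraction, OxD, of about 35%. Expect that level, and convert the images with −290 mV or your own titrated value, since −280 mV would make every potential about 10 mV too oxidizing.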